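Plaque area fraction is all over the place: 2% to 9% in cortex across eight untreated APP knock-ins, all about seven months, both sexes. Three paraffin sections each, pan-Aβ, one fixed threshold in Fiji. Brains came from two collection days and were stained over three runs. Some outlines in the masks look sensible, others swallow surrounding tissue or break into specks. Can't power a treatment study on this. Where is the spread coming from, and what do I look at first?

My best bet is one fixed threshold meeting three staining runs of different intensity. Outlines that swallow tissue suggest high background, while specks suggest weak staining, so at least part of the spread is measurement. First, plot every section's area fraction by animal, marked by run, collection day and sex. Then compare the raw images and masks from the highest and lowest animals at identical display settings. If the plaques look similar but the masks differ, fix the analysis.

If values follow staining run, check that exposure and illumination matched, then correct the background, using colour deconvolution first for DAB. Set the threshold by one rule, such as plaque-free tissue mean plus three to five standard deviations, or train a Labkit or QuPath pixel classifier on all three runs. Exclude folds and edges, apply a fixed minimum size, and check against a few blinded manual outlines.

If values follow collection day, suspect fixation time or perfusion. Longer fixation can mask Aβ, and residual blood adds background, especially with mouse primaries. Try a short formic acid series on both batches, and standardise future fixation at about 24 hours.

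If sections from one animal disagree, check anatomical level and cortical boundaries. Five or six matched sections, spaced at least 100 µm apart, will give a steadier mean. Some remaining spread will be biological, since females carry more plaque in some lines and a few weeks of age can matter, but eight mice cannot separate all these effects.

The deciding experiment is to restain adjacent sections from all eight in one run, with fresh formic acid and a no-primary control, and image them identically. If the spread shrinks, it was largely technical. If the same animals stay high across both collection days, it is probably real, and Aβ ELISA on any frozen tissue would help confirm that.

If edges remain too hazy to threshold, check the fixative, since paraformaldehyde (PFA) followed by formic acid can make knock-in plaques look diffuse. Bouin's fluid gives more solid plaques but may not reduce your spread, so compare it with PFA on paired hemispheres from a few mice before switching.

Power the study on the new standard deviation of animal means, allowing a margin for the small pilot, and balance treatment across sex, litter and staining run.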